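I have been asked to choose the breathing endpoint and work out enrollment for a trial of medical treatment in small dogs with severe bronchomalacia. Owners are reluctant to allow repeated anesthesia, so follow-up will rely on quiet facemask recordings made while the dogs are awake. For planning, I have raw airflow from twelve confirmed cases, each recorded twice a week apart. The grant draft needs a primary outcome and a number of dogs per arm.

Most people would start with the scooping index, peak expiratory flow over mid-volume flow, and power the trial on its variance. But that ratio can be normal in severe collapse, leaving nothing for treatment to correct. Half the breath is gone while flow is still high. The abnormal part follows as a dribble that can last roughly three quarters of expiration and barely registers on a volume axis. My endpoint has to capture its duration.

I'll take five to ten regular breaths from every session and verify zero flow, since a small offset adds up over a long exhalation. Each expiration will run until sustained inspiration begins. Stopping at the first noisy zero crossing would remove the very thing I want to measure.

On the flow-time plot, I'll mark where flow descends through 25% of its peak. The time from there to the end, divided by expiratory time Te, is the low-flow fraction, my candidate primary outcome.

Next I'll plot the volume still to be exhaled, V(t), and calculate 100 × ∫V(t)dt / (tidal volume × Te). Even flow gives 50%, and early emptying gives less. This will be secondary, with the expiratory-to-inspiratory peak flow ratio, which I expect to be raised, as support.

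Using session medians, I'll see whether our cases meet the provisional flags of a fraction above 0.14 or an area of 31% or less. I'll inspect borderline or conflicting traces, confirm that tails repeat and aren't leaks or resting pauses, and retain the loops for bronchitic scooping.

Only then can I estimate the standard deviation s of between-visit changes. For 80% power at two-sided 5% significance, I need about 16s²/d² dogs per arm, where d is the difference worth detecting. The grant must say that these indices are thinly validated and their response to treatment is unknown, so I'll include a clinical outcome too.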